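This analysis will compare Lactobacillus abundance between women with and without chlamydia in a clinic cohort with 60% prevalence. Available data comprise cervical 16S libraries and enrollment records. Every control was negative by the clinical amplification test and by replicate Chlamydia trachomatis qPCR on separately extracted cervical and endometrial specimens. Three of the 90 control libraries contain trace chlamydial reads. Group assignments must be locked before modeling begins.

Enrollment labels will be used unchanged. At high prevalence, chlamydial reads in controls can reveal infections that a single diagnostic swab missed, which calls for qPCR on separate specimens. Our controls have already had that testing at both sites and were negative, so there is no basis for reclassification.

The three women will remain controls, and their trace reads will go through routine contamination review. We will compare Lactobacillus relative abundance between groups with a Wilcoxon rank-sum test and report each group's median and interquartile range.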